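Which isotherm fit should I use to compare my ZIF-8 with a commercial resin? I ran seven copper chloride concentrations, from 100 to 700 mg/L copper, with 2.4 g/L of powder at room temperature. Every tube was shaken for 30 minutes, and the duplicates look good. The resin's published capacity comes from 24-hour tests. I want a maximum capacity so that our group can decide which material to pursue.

**Best answer:** Most people would fit a Langmuir curve straight away and assume that the shorter contact time only handicaps ZIF-8. It may actually flatter it. This framework can take up copper fast, change structure and let part of it go, even where there is powder to spare. Near the middle of your range, final uptake could be about a fifth to a quarter lower. Published experience is mixed, so verify this in your tubes instead of applying a blanket correction.

An isotherm needs equilibrium points. At each concentration, collect promptly filtered samples from 5 minutes onwards, closely spaced up to two hours, with more at 6 and 24 hours. Find where several successive late readings match within error and call that Cₑ. Calculate qₑ = (C₀ − Cₑ)/2.4 in mg/g and fit those pairs. Pseudo-second-order extrapolation is no shortcut, because that model cannot describe falling uptake.

Then compare with the resin at similar contact times and copper-to-sorbent ratios. Run diffraction before and after exposure too, since your capacity may describe a transformation product.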